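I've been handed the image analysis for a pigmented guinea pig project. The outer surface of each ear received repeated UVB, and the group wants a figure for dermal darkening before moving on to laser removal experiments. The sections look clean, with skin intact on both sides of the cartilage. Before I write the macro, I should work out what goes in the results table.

Ordinarily I'd normalize to the inner side, but that reference may itself fall. In C57BL/6J mice, shaded dermal melanin drops below normal while the total barely changes, exaggerating the apparent darkening. That's one laboratory's evidence, and guinea pigs may differ, so I need to check.

I'll request matched shams, stained and thresholded with ours. I'll average dermal melanin area per millimeter of ear by animal, then tabulate treated over sham for outer, inner and summed values, with confidence intervals. Only a higher sum means net gain. Without shams, I'll report asymmetry alone.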